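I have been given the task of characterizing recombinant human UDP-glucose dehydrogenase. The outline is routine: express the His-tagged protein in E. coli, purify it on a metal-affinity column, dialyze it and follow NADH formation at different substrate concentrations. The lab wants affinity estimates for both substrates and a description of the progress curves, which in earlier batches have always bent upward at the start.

I cannot assume that bend is intrinsic. Host UDP-4-keto-xylose stays attached through normal washes and dialysis, causing a lag and making Km values look too high. Before eluting, I need to flush the column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until the 260 nm peak clears. A gel cannot confirm success. Instead, I will boil some concentrated, dialyzed protein for a minute, spin it and look for released nucleotide at 262 nm. I will start titrating once that signal is essentially gone and the traces begin straight.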